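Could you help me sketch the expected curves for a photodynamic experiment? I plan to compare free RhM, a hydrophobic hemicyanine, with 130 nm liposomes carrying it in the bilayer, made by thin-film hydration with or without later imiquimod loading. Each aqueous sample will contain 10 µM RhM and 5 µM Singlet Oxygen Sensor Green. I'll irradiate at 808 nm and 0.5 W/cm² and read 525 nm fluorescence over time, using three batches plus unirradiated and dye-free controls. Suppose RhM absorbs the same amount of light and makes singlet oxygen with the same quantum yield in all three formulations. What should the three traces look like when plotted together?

Equal absorption and equal quantum yield mean that all three samples generate singlet oxygen at the same rate. Sensor Green is mainly in the water, however, so equal signals also require singlet oxygen made inside a bilayer to reach it.

A bilayer is about 4 nm thick, and oxygen leaves it in roughly nanoseconds to tens of nanoseconds. Singlet oxygen survives for microseconds in lipid, so nearly all of it escapes. It then lasts about 3.5 µs in water and travels roughly 100–200 nm, meeting the same probe concentration as singlet oxygen from free dye. At ordinary lipid concentrations, the membranes occupy roughly a thousandth of the volume or less, so later encounters with them remove little.

Quenching by imiquimod or by neighbouring RhM molecules faces the same constraint. To halve the signal before escape, a quencher would need to act at roughly 10⁸ per second, requiring very efficient quenching even at local concentrations of tens of millimolar. Imiquimod is not expected to do that, and any losses to either molecule should be modest. The probe can also generate its own signal under illumination, but it barely absorbs at 808 nm, and the controls would reveal any drift caused by the reading light.

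The three traces should therefore approximately overlap after each starting fluorescence is subtracted. They should rise almost linearly at first with similar slopes, then bend gradually as probe is consumed or RhM bleaches, while unirradiated and dye-free controls stay nearly flat. Small differences from scattering or probe association with membranes are possible, but the stated assumptions give no reason to draw either liposomal curve substantially above or below that of free RhM.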